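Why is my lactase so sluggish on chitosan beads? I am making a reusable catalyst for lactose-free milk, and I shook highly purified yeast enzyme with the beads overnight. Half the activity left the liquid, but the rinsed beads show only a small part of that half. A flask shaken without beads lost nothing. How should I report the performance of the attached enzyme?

You may have less attached lactase than you think. Shaking with beads can inactivate dissolved enzyme even when a bead-free flask is stable. Measure total protein before loading and in the supernatant plus rinses, blanking with buffer shaken with beads and checking for precipitate. The difference is your bound protein. Report yield as bound protein over offered protein, and effectiveness as bead activity/(bound mg × starting U/mg). If the liquid's U/mg has fallen beyond replicate error, activity alone has exaggerated the binding and made the attached lactase look worse than it is.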